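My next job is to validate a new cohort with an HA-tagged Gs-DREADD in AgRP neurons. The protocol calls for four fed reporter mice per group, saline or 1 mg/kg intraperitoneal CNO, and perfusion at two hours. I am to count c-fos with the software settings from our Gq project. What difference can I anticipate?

This check is borrowed from a related tool, and it needs something beyond the activity I care about. A working tool can fail on that extra condition alone. The biotin-tagging enzyme AirID does: in its unfused form, unlike its relatives, it doesn't visibly tag itself, possibly for lack of accessible lysines. My extra condition is Fos induction, and I could discard a sound cohort over it.

I should anticipate almost no difference. The evidence is slim and the cause unknown, but in these neurons Gs raises phosphorylated CREB (pCREB) without detectable c-fos, and Gq does the converse. I will score the percentage of reporter cells with pCREB, treat these mice as a pilot for sizing the groups on that measure, and exclude none for lacking c-fos.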